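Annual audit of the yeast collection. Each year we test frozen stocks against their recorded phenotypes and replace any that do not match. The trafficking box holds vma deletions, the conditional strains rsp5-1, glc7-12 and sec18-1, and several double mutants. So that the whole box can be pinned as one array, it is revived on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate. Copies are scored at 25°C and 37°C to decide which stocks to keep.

1. Pin the array, including wild type, onto unbuffered YEPD as well, at both temperatures. The pH 5 medium lets rsp5-1 and glc7-12 single mutants grow at 37°C, so using it alone would condemn good stocks.
2. Keep conditional strains that grow at 37°C only with buffer, since this indicates suppression by the medium. If one grows at 37°C on both media, check the incubator and the genotype.
3. Let the paired plates decide for sec18-1. The evidence is qualitative and covers only the other two alleles, but a function unrelated to pH does not rule suppression out.
4. Expect rsp5-1 or glc7-12 combined with a vma deletion to grow very poorly at 37°C even at pH 5. A difference from the single mutant is therefore no sign of a mix-up.
5. Confirm vma stocks by poor growth at pH 7.5 at 25°C, because growth at pH 5 cannot verify them.
6. Record the medium beside every score, since a restrictive temperature holds only for the medium tested.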